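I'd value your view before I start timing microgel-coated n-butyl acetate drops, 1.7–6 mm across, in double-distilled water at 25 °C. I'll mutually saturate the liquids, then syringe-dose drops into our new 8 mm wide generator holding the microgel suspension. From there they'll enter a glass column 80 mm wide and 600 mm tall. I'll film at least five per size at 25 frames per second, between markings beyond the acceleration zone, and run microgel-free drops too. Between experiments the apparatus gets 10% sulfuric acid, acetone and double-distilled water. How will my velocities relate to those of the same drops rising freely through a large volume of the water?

The tightest spot is the generator, where a 6 mm drop fills three quarters of the bore and will be slowed considerably. That only matters if the effect lasts into your timed section. With a density difference near 120 kg/m³ and speeds around 100 mm/s, the response time is roughly 0.1–0.2 seconds, so drops should adjust within several centimetres to perhaps ten. Your markings lie beyond that acceleration zone.

In the column, the drop-to-column diameter ratio is only 0.02–0.075. At Reynolds numbers of roughly a hundred to several hundred, wall retardation should be about 1% or less. Timing is similarly comfortable, since a 300 mm stretch would take around 75 frames, making one frame a 1–2% error.

Trace surfactant could matter more, because immobilising a clean interface can slow a drop by tens of percent. However, your cleaning and double-distilled water make substantial contamination unlikely, and the microgel-free drops would reveal it by rising as slowly as rigid spheres. Suspension carried up in drop wakes is diluted into about three litres and has little chance to add to a coating during a rise of several seconds. Run the uncoated drops in a freshly cleaned, refilled column.

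Your velocities should match those of the same drops rising freely in a large volume to within a few percent, with at most a very slight low bias for the largest. You can go ahead without a wall or generator correction.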